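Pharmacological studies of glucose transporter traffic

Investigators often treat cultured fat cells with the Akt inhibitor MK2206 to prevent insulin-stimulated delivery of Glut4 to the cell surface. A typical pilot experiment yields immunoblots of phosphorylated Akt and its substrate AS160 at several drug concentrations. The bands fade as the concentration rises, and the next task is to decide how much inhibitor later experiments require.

A blot confirms that the drug has reached Akt, but it can greatly overstate how much transport machinery still responds. Glut4 translocation may be absent while AS160 remains substantially phosphorylated at T642. The reason is unsettled, but the consequence is that erasing the band takes more drug than blocking the response.

The dose should therefore come from a surface assay. Serum-starved cells carrying HA-Glut4-GFP receive vehicle or 0.01 to 10 µM inhibitor for an hour, followed by half an hour with or without 1 nM insulin. Surface HA is stained on unpermeabilized cells and divided by GFP after background correction. At each dose, the insulin-induced increase is expressed as a percentage of the increase with vehicle. The working dose is the lowest that meets a tolerance fixed beforehand, typically 5–10%.

Specificity is then tested with Akt2-W80A, which resists MK2206 up to at least 1 µM. Expressed near endogenous levels, it should restore translocation at the working dose and change nothing without drug.

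Because laboratories report differing outcomes, repeat the titration and rescue for your own cells and insulin concentration.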